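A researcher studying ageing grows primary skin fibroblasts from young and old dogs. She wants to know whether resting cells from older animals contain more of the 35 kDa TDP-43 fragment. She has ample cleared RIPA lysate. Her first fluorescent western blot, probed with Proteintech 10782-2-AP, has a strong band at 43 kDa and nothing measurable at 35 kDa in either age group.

**Does the blot show that these cells make no fragment?**

It does not. This antibody can detect full-length TDP-43 while missing the scarce endogenous fragment, even though it is polyclonal and its immunogen overlaps that fragment. A twofold difference could lie entirely below detection, and longer exposure may only brighten the background.

**What should she try next?**

She should try Abcam ab57105 on PVDF at 1:1,000 overnight at 4°C, with a near-infrared anti-mouse secondary. Support for it is limited, findings vary among laboratories, and dog fibroblasts may behave differently. She should therefore check canine reactivity, compare both antibodies on identical lysates and see whether TDP-43 knockdown weakens the candidate band.

**How should she compare ages once the band is measurable?**

Using unsaturated signals with local background removed, she should calculate fragment/loading control, fragment/full-length and full-length/loading control, each relative to the young group. Matching changes in the first two make a normalisation artefact less likely. Her conclusion will cover soluble protein only, because clearing removes insoluble aggregates.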